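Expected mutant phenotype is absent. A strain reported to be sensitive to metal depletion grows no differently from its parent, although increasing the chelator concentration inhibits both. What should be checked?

First check that the chelator is limiting the metal your mutant has trouble acquiring. Equal inhibition of both strains often means that another metal runs out first, or that the chelator is toxic in its own right. EDTA, for example, damages outer membranes, while TPEN enters cells and binds metals there.

At a dose that roughly halves the parent's growth, add back the target metal and the other likely metals separately, at several concentrations below that of the chelator. Rescue by the target alone is encouraging, although a tightly bound metal can also rescue by occupying the chelator and freeing others. The cleaner test is to compare the strains in defined medium with the target metal omitted and restored.

If you're testing a zinc-uptake mutant with calprotectin, both strains may also be starved of manganese, so try the series with excess manganese (about 25 µM for up to 400 µg/mL protein) and no added zinc. This may not work in every organism, so check that a gap opens and that zinc closes it.

If the right metal is limiting, I'd check these in order:

- The inoculum may carry enough stored metal to hide the defect. Pregrow both strains for one or two passages in low-metal medium, wash them, and start at an OD600 of about 0.001 to 0.005.
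- The doses or readout may miss the difference. Use 1.5-fold steps around the onset of inhibition and record full curves, because a slower mutant can catch up by the endpoint.
- Your conditions may differ from the published ones. Match the medium, pH, aeration and chelator, since these alter metal availability and which backup transporters operate. Use fresh chelator stock and plastic or acid-washed vessels.
- The strain may be wrong or may have acquired a suppressor. Return to the earliest frozen stock, confirm the mutation by PCR or sequencing, and test several colonies against the true isogenic parent. Maintain it with extra metal to avoid selecting suppressors.

One plate with depleted inocula, a finer dose series and metal additions covers most of this, ideally with a known sensitive mutant as a positive control. If the strains still match, request the original pair and protocol, or compete them for 20 to 30 generations, which reveals defects too small for growth curves.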